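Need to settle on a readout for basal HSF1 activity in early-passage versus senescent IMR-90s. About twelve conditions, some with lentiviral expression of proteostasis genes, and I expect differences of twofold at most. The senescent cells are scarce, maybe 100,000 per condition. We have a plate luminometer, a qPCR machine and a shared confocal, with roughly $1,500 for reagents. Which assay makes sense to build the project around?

Build it around RT-qPCR of endogenous HSF1 targets. It works with 100,000 cells, can resolve twofold changes, and avoids the differences in reporter delivery and luciferase folding that could accompany senescence or your proteostasis genes. Firefly luciferase is a cytoplasmic HSP70 client, while HSF1 is mostly nuclear, so extra Hsc70 that stays in the cytoplasm may give more light by stabilizing the enzyme, without any rise in HSF1 activity. If you add a reporter later, check for this with constitutively expressed firefly in parallel wells.

Measure HSPA1A, DNAJB1, HSPH1 and BAG3 against three references, such as TBP, PUM1 and YWHAZ, after checking their stability in both states. Use microcolumns with DNase and reverse transcribe 100 to 200 ng RNA. Aim for four independent cultures per condition. With technical duplicates, that's about 700 SYBR reactions at 10 µL, which should just fit your budget including extraction and reverse transcription.

Pilot it first in young and senescent cells with HSF1 knockdown, because only transcripts that fall are reporting basal HSF1 activity. Include a positive control of one hour at 42°C with an hour's recovery. In the main experiment, use matched empty virus, wait several days after selection, and add quiescent young cells to separate arrest from senescence. Exclude any gene you're overexpressing from the score, and lyse directly in the well, one plate at a time, to limit handling stress.

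If mature transcripts barely respond to knockdown, try intronic primers for DNAJB1 or BAG3, with no-RT controls, to follow transcription more directly. Confocal RNA FISH is better if cell-to-cell variation becomes the question, but probes would take much of your budget.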